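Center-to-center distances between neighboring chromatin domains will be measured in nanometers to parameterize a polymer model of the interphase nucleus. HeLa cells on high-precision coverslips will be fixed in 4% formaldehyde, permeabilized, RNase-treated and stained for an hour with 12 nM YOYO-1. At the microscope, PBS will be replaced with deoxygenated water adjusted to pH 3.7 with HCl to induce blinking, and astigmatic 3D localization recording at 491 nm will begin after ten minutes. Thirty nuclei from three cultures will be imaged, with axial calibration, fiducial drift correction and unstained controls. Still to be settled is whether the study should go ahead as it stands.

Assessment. The model requires distances that reflect the interphase nucleus, so both measurement accuracy and preservation of the specimen matter. Drift is covered by the fiducials and background by the unstained controls. Refractive index mismatch can distort axial distances, but this is a calculable effect that belongs within the planned calibration. YOYO-1 lengthens DNA on intercalation, although sparse labelling of fixed chromatin is unlikely to displace whole domains appreciably. Thirty nuclei from three cultures should give an adequate first estimate.

The exchange of imaging medium is harder to dismiss. Water adjusted to pH 3.7 with HCl has an ionic strength of about 0.2 mM, against roughly 160 mM for PBS. The electrostatic screening length consequently grows from under one nanometer to about twenty. Chromatin is a densely charged polymer network, and removing its salt favors swelling. Protonation at this pH reduces the net negative charge and could offset or even reverse that tendency, but there is no reason to expect exact cancellation.

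Fixation would ordinarily be assumed to prevent such movement. Formaldehyde, however, leaves a sparsely crosslinked gel that can still change volume, and permeabilization and RNA removal loosen it further. Ten minutes is ample for ions to leave, so any deformation could be complete before the first frame. The reconstructions would then look sharp and agree across cultures while carrying a shared scale error. Coverslip fiducials would not reveal it, and attachment to glass could make it greater axially than laterally. That error would pass directly into the model parameters.

The study should therefore not proceed as it stands. A few stained nuclei should first be imaged by confocal stacks in PBS and again after the exchange, over the intended recording period, comparing width, height and spacing between internal landmarks. If these shift beyond the model's tolerance, acquisition should move to a blinking buffer of physiological ionic strength that passes the same comparison. Distortion is a substantial risk, probably more likely than not, though its size remains unknown.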